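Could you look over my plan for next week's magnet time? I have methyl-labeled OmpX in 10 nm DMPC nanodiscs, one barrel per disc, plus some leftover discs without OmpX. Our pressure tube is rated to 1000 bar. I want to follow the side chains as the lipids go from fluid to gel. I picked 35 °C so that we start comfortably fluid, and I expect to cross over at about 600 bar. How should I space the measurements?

Lower the temperature to about 25 °C first. Your 600 bar figure suits empty discs, but the barrel disrupts chain packing enough to add another 600–650 bar. The working estimate is P ≈ (60 bar/°C)(T − 25 °C) + 600–650 bar. At 35 °C, that exceeds your tube's rating. At 25 °C, loaded discs should still start fluid and reach their midpoint near 600 bar.

Next, take one-dimensional proton spectra of both preparations at 100 bar intervals, with 15 minutes of equilibration each. Plot acyl-chain intensity and find the inflections, whose separation is your actual offset. Cool the sample if signals remain strong throughout, or warm it if they begin weak. Confirm that a few degrees of warming raises the inflection and that a low-melting unsaturated analog removes it.

Label your methyl spectra using only the OmpX-disc curve, and check for second peaks before blaming lost intensity on relaxation. Describe the high-pressure state as gelled outer lipid around two probably disordered shells, noting that this distinction comes from simulations.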